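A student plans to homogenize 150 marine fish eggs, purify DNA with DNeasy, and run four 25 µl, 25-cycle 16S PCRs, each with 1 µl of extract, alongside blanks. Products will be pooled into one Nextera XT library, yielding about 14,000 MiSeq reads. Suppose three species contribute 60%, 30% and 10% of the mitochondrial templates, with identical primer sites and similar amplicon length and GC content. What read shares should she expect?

The four PCRs are pooled before sequencing, so an aberrant reaction could not be spotted afterwards from the reads. For that to matter, one reaction would have to produce very different species proportions. This happens mainly when a reaction starts from so few templates that chance decides which are copied. Here, 150 eggs supply abundant mitochondrial DNA, and each microlitre should carry thousands of copies or more, even of the rarest species. All four reactions therefore start with almost the same mixture. Identical primer sites, similar length and GC content, and a modest 25 cycles keep those proportions steady. A weak reaction would simply contribute less product, and pooling averages out the small remaining differences.

She should expect about 60%, 30% and 10%, or roughly 8,400, 4,200 and 1,400 reads. Read sampling adds a standard error of only about 0.3 to 0.4 percentage points, with a little more scatter from PCR and library preparation. Sequencing the replicates separately would give essentially the same shares.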